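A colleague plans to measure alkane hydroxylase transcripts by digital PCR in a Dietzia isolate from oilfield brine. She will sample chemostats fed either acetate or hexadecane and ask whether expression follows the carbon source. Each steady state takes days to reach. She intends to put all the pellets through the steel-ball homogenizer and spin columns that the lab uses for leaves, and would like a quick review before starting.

The extraction should be settled before any chemostat is sampled. Dietzia has a mycolic acid envelope, as do Rhodococcus and Gordonia. In those two genera, beating with 1–3 mm steel beads seldom yields RNA with visible ribosomal bands, whereas concentrated lysozyme followed by an RNA Solo silica column almost always does. Dietzia may behave differently, but that is good reason to test before risking days of culture. TRIzol LS is no assured fallback, since it can fail after lysozyme in a strain from those genera.

I recommend this pilot.

1. Grow three independent batch cultures on each carbon source, and collect about 10 mg of wet cells from each.
2. Suspend each pellet in 100 µL of lysozyme at 40 mg/mL and hold it at 37 °C for an hour. Leave out detergent at first, as most Rhodococcus and Gordonia cultures need none and recovery from n-alkanes is reliable in those genera.
3. Purify the RNA with RNA Solo. She may test her own columns here if she prefers.
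4. Run a gel. A pass means enough RNA for the assay and 23S:16S ratios above 1.
5. If her own columns fail, change to RNA Solo. If failing cells form oily clumps, wash fresh pellets with 500 µL of 0.1% Tween 80 and then 500 µL of 0.5% NaCl, and add 10% SDS during lysis in 10 µL portions until the liquid clears. Repeat the pilot after either change.
6. For the real samples, inspect each extract on a gel, treat it with DNase, and run a control lacking reverse transcriptase. Digital PCR counts leftover genomic copies along with cDNA.

Her report should mention the hour at 37 °C, since it is not known whether transcript levels hold steady through it.

Keep the chemostat design, drop the homogenizer from the plan, and begin sampling when the lysozyme pilot passes.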